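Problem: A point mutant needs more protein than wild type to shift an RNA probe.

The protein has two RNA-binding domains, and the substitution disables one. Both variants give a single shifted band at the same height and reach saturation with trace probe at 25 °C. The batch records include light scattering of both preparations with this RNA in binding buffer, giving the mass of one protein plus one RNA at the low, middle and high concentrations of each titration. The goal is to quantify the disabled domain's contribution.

A Kd ratio can mislead when a mutation causes a self-associating protein to multimerize on RNA, which may show up as a slower band and a mass that increases with concentration. Here, both complexes are already known to be 1:1 throughout the working range. The higher protein requirement can be read as lower affinity, and the standard calculation applies without further sizing.

1. Subtract background and calculate the fraction bound in each lane as shifted signal divided by shifted plus free signal.

2. Fit fraction bound = [P]/(Kd + [P]). Total protein can stand in for free protein, [P], when the probe concentration is well below Kd.

3. Obtain each Kd and its uncertainty from independent, equilibrated titrations.

4. Calculate ΔΔG = RT ln[Kd(mutant)/Kd(wild type)], with RT = 0.592 kcal/mol at 25 °C. Each tenfold increase in Kd corresponds to about 1.4 kcal/mol.

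Report the result as the binding energy lost by disabling that domain, together with both Kd values, the buffer, the temperature and the recorded stoichiometry.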